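Dear student,

When a method cannot tell belonging from being nearby, it counts both. PCR on a whole tsetse fly detects parasites that have infected it, along with DNA from parasites merely swallowed in blood. Infection is overestimated, so surveyors do better to test heads, where the residue reportedly clears quickly.

Similarly, a simulated calcium ion can sit among a membrane's lipid headgroups while still wrapped in water. A depth profile lumps it with bound ions, and only counting direct contacts separates them. With that in mind, consider your question.

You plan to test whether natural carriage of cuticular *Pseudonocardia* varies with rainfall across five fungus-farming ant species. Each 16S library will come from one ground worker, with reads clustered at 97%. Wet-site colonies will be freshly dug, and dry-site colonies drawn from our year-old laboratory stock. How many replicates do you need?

No number will help until each replicate measures the cuticle. Your ground worker is the whole fly, and your cluster is the depth profile, because it holds both cuticular *Pseudonocardia* and the gut forms of several lineages. You would overcount carriers.

Unlike the fly problem, yours needs more than dissection. Captive ants can gain surface bacteria absent in the wild, which could mimic a rainfall effect. *Acromyrmex* keeps its native strains, but cannot vouch for other genera.

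Preserve young workers and foragers at every site, and sequence propleural plates and guts separately. Then count colonies as replicates, remembering that ten negative colonies still allow a prevalence of about 26% at 95% confidence.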